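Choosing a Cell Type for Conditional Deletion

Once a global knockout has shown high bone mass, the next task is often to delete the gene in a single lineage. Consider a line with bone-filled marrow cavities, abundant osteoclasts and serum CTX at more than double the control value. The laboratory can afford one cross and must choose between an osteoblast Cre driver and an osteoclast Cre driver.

Such CTX values can arise even when osteoclasts barely resorb, probably because an expanded bone surface holds so many. Trusting serum could therefore send the cross toward the wrong lineage. Dividing by TRAcP 5b offers no security, because TRAP secretion may share the defect.

Before breeding, differentiate spleen precursors from both genotypes on bone with M-CSF and RANKL, and determine each animal's resorption per osteoclast. A mutant/control confidence interval below a preset margin favors the osteoclast driver. Choosing the osteoblast driver calls for functional osteoclasts and positive evidence of increased formation.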